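Anyone running an RNA interference screen would expect an RNA aimed at a foreign gene to leave the reporter alone. It can nevertheless turn expression down, possibly because a short stretch matches a host transcript. Test RNAs that do the same then pass as having no effect on expression.

Toxicologists place similar trust in artificial saliva as a carrier for product extracts. Even a salts-only recipe can drive up an inflammatory cytokine in oral cell monolayers, by an unknown route, obscuring a rise due to the product. The common thread is a blank that mimics the treatment.

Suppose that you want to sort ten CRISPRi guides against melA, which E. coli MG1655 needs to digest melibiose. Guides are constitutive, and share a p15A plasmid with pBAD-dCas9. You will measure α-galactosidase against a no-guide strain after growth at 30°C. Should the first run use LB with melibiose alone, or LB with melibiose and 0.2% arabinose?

One option puts a second active ingredient in the blank, where it might consume the response you need. Match the parts:

- The guides correspond to the test RNAs and extracts.
- The arabinose-fed control corresponds to the foreign-gene RNA and saliva.
- Reduced enzyme activity without any guide would be the hidden shift.

For melA this is a suspicion. It rests on gusA, another carbon-utilization gene, which 0.2% arabinose suppresses, probably by catabolite repression. A similar drop would understate knockdown and blur your ranking.

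Choose melibiose alone. Leaving pBAD uninduced need not leave it silent: in BL21(DE3), its leak can repress gusA about 100-fold. Because leak varies with strain, copy number and medium, first try a few likely strong guides, with no-guide cultures grown with and without melibiose. If the guides undo most of the induction, sort all ten without arabinose. Otherwise, introduce it at very low doses, and stop before no-guide activity falls.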